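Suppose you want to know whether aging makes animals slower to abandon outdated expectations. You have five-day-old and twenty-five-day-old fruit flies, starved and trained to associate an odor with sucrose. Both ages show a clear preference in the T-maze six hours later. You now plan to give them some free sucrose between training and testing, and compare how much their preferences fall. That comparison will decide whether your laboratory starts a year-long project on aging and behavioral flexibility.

Serve that free sucrose in agar vials like the ones the flies have been starving in, and add no odor. Your whole age comparison depends on this choice.

You will be tempted to use the maze, since its sugar tubes are already prepared. But sucrose given there tends to leave the preference untouched. Both ages would show no decline, and you would conclude that age makes no difference without ever having engaged the process. A novel odor accompanying the sugar protects the memory too, even in a vial.

Why a vial? Nobody knows. Perhaps food is surprising in a place where there has been none. It cannot simply be the change from the training surroundings, because vials also work for flies trained in vials.

So house both ages in 25 ml vials with 3 ml of 1% agar and a paper strip, near 23°C and 60% humidity. Prepare matching vials lined with dried sucrose paper or plain paper. Three hours after training, tip the groups in for five minutes, working in parallel and alternating their order. Put them back on sugar-free agar until the six-hour test.

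Your score is correct choices minus incorrect choices, divided by all choices. Average two sets trained to opposite odors for each replicate, and gather at least ten per age and treatment. At each age, check that the plain-paper flies remember. Check also that neither five minutes of ordinary food nor sucrose three hours before training lowers the score, since a drop would suggest satiety.

Once young flies show a clear decline, test the interaction between age and treatment, bearing in mind any difference in starting scores. That first check matters because support for the procedure comes from a single laboratory. And describe your outcome as reduced memory expression, because a neural trace can outlast the behavior.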